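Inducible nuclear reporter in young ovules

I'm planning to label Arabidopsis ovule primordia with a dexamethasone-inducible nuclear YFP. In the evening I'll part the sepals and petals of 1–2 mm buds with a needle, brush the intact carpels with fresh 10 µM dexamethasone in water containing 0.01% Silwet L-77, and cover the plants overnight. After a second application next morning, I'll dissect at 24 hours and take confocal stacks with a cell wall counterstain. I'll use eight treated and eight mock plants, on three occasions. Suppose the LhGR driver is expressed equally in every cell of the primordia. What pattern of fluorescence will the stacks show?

I first wonder whether dexamethasone brushed onto closed carpels will reach every ovule. It is a small, uncharged, moderately lipophilic steroid that crosses membranes. Parting the sepals and petals removes the main obstruction, Silwet wets the cuticle, and the cover slows drying. The path through the wall and into a primordium is roughly 100 µm, which should take minutes to hours even with hindered diffusion. Since LhGR responds well below 10 µM, the inner cells would need to remain around a hundredfold below the applied concentration for marked patchiness. After two applications, that seems unlikely except in a poorly wetted bud.

What else could the handling do? Needle wounds can autofluoresce, and Silwet can injure tissue, but 0.01% is mild and the ovules are sheltered within intact carpels. Neither these nor overnight humidity should activate LhGR. Dissection damage could let a counterstain such as propidium iodide label nuclei, but that would be local, spectrally separable from YFP and present in mocks too.

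Finally, I consider whether the signal will be visible throughout. Twenty-four hours is ample for expression and YFP maturation, and dissected primordia are only tens of micrometres thick, so depth should dim the signal only modestly.

I expect nuclear YFP throughout essentially all primordia in treated buds, in the epidermis and inner layers alike, including the megaspore mother cell where present, with the counterstain outlining each cell. Brightness should be broadly even, varying somewhat with nuclear size and depth. Mock ovules should show wall outlines with little or no nuclear YFP.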